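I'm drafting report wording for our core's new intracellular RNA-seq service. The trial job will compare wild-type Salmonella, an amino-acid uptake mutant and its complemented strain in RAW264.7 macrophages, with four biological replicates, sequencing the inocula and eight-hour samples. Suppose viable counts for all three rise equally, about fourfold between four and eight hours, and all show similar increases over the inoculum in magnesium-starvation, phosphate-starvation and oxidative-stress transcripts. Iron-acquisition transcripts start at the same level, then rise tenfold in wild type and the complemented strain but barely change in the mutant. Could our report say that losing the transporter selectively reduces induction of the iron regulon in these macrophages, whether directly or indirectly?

The sentence claims that induction is reduced, that losing the transporter is responsible, and that the effect is selective, so each part needs support from the results you describe.

A smaller fold change could arise if the mutant's iron genes were already switched on in the inoculum, but all three strains start at the same level. A secondary mutation or a polar effect could be responsible, but complementation restores the full response. Provided the four replicates agree reasonably, tenfold induction against almost none is also well beyond ordinary RNA-seq noise.

The more serious possibility for an amino-acid uptake mutant is that it is starving or dying and cannot mount any response, or simply needs less iron because it grows slowly. Yet its viable counts rise fourfold, like the others, over the interval leading up to sampling. It also induces the magnesium, phosphate and oxidative-stress responses normally. That shows it is sensing the intracellular environment and responding transcriptionally, and that you recovered enough bacterial RNA to detect induction. Those same comparisons are what justify calling the effect selective.

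The mutant might still encounter more available iron, use less of it, or have altered Fur regulation because of a metabolic change. Each of these would be a route by which transporter loss reduces induction, and so falls within "directly or indirectly". A single intracellular time point cannot distinguish a delayed response from a lasting defect, but induction at that time is reduced either way. You have also confined the claim to these macrophages, so differences between RAW264.7 and primary cells do not undermine it.

Yes, with those results there is little risk of overstatement, and you can use the wording as drafted to describe the eight-hour comparison.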